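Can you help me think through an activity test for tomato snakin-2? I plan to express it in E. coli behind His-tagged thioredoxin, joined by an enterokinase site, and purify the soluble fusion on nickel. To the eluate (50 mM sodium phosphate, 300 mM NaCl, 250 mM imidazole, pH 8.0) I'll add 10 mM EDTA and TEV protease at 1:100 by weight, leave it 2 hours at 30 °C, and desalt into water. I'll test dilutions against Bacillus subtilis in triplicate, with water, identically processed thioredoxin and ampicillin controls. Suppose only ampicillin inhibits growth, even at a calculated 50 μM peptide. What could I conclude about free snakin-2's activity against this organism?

The step that matters most is what the protease can do to this linker. Enterokinase cuts after DDDDK, whereas TEV recognizes ENLYFQ followed by G or S. Your construct as described has no TEV site, so expect essentially no release of peptide, however long you incubate. TEV tolerates the EDTA and should work adequately in that buffer, and its specificity makes fragmentation unlikely.

You would therefore be testing intact fusion. A bulky thioredoxin partner and an acidic linker can readily mask a small cationic peptide or hinder its passage through the cell wall. None of your controls would reveal this, because none measures cleavage.

Desalting into water could also lose protein through precipitation or adsorption, making the calculated 50 µM an overestimate, but that is secondary when no free peptide has been made.

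You could conclude nothing about free snakin-2, only that this uncleaved preparation did not inhibit B. subtilis. Check the construct sequence, then either insert a TEV site or use enterokinase after exchanging into a compatible buffer, such as Tris with low salt and calcium. Confirm release by Tricine SDS-PAGE and intact mass, checking disulfide formation too, and measure the recovered peptide before repeating the assay.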